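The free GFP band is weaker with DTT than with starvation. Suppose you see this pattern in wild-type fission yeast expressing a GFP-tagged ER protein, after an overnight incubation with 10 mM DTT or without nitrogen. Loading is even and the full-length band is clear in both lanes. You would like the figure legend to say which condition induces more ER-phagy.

A weak band does not establish weak induction, since GFP must be both delivered and cut free. DTT can give this pattern in fission yeast while producing more autophagosomes that enclose membrane. That observation comes from a lone comparison in which strains and sampling times differed. Partial protease inhibition and slower fusion with the vacuole are both possible causes.

Repeat both treatments in reporter cells whose vacuoles are marked with Cpy1-mCherry. At 12 and 24 hours, divide each sample between the microscope and the blot, and measure the proportion of GFP inside vacuoles. If DTT matches or exceeds starvation in the images but still trails on the blot, the result points to impaired proteolysis. If it trails in both, report lower delivery.

For a claim about capture, add electron microscopy of fusion-defective fsc1Δ cells treated for 12 hours. Count autophagosomes enclosing a membrane ring, along with ordinary ones, in more than 50 autophagosome-containing cells per sample. These counts do not measure completed ER-phagy.

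Use the images as your first basis for ranking, and word the legend as a comparison of ER delivery to the vacuole.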